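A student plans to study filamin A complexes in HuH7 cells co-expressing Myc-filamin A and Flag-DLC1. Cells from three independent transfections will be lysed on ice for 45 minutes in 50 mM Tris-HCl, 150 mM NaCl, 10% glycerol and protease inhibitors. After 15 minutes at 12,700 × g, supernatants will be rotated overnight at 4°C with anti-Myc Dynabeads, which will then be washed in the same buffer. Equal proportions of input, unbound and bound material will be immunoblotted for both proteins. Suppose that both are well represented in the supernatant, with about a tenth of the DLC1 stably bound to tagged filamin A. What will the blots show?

The buffer contains no detergent, which would ordinarily raise concern about poor lysis and loss of actin-associated filamin A into the pellet. Here, however, both proteins are well represented in the supernatant, so extraction is sufficient.

Complexes could also dissociate overnight or during washing, but the association is stable, and cold buffer at physiological salt should preserve it. Such mild washes may leave some DLC1 stuck nonspecifically to the beads. That background would have to approach a tenth of the input to rival the real signal, whereas washed magnetic beads usually retain much less. A lysate containing Flag-DLC1 without Myc-filamin A would measure it.

The blots should therefore show co-immunoprecipitation. Both proteins will appear in the input. Myc-filamin A, at about 280 kDa, will be strong in the bound lane and depleted from the unbound lane, provided bead capacity is adequate. Flag-DLC1 will give a weaker bound band, at up to roughly a tenth of the input intensity, or proportionally less if filamin capture is incomplete. About nine tenths will remain unbound, so with equal proportions loaded, the DLC1 input and unbound bands will look nearly identical.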